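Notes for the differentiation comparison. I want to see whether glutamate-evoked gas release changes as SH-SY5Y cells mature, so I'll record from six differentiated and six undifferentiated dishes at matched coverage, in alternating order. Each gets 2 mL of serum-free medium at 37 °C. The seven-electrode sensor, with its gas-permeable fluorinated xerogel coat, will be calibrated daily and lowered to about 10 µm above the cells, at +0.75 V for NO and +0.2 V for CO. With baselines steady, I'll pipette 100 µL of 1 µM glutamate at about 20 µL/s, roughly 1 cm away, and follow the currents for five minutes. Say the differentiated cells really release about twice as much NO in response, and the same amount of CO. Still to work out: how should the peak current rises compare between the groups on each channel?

The addition happens while the electrodes are recording, so could it produce a rise by itself? An artefact common to both groups would pull the NO ratio towards one, but only if it rivalled the cellular signal. Glutamate mixes to about 48 nM, is not appreciably oxidised at either potential, and as an anion is largely excluded by the fluorinated coat. It should contribute essentially no current. The flow is a gentle five-second addition of 5% of the bath volume, 1 cm away. The sensor sits in nearly still fluid at the dish floor, and its coat further reduces sensitivity to stirring. At most I'd expect a brief blip during pipetting, distinguishable from the response that develops afterwards.

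Current rises linearly with local gas concentration, and coverage and sensor height are matched, so the baseline-subtracted peaks should track release. Allowing for each day's calibration, the peak rise at +0.75 V (NO) should be about twice as large in differentiated dishes. At +0.2 V (CO), the rises should be about equal in the two groups.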